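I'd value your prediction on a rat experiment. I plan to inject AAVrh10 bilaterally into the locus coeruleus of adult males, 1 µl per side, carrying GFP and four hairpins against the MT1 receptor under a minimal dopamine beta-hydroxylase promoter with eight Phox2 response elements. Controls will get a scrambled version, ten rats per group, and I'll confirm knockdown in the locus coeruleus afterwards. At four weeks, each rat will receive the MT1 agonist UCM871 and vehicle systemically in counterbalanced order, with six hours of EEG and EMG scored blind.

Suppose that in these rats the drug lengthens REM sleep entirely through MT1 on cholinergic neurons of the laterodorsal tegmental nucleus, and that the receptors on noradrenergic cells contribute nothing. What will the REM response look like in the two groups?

Let's draw the locus coeruleus with the laterodorsal tegmental nucleus just rostral and medial to it. A microlitre is a cubic millimetre before it spreads through the extracellular space, and AAVrh10 travels well, so we should assume that some cholinergic neurons receive vector. Our selectivity therefore rests on the promoter.

That promoter was built for noradrenergic cells, but what it actually detects is Phox2a or Phox2b. This matters because some cholinergic neurons, notably brainstem autonomic and branchial motor neurons, also express Phox2 proteins and can switch it on. Do our cells share that property? Laterodorsal tegmental cholinergic neurons belong to a different lineage and are not a recognised Phox2 population. With the hairpins under this promoter, rather than a ubiquitous one such as U6, we expect little expression there. High vector copy numbers can cause some leak, but abolishing the response would require substantial MT1 loss across much of the nucleus on both sides. Scattered weak expression near the injection is unlikely to achieve that.

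We might also worry that surgery or hairpin load will injure the locus coeruleus, which normally restrains REM sleep. That could shift the baseline, but the scrambled group shares those burdens, and each rat has its own vehicle recording. The damage would have to be severe and specific to the MT1 hairpins to hide the drug effect in one group.

So we predict that UCM871 will lengthen REM sleep relative to vehicle by about the same amount in both groups, with no meaningful group-by-drug interaction, even with good knockdown in the locus coeruleus. The receptors responsible should remain largely intact. When we check the knockdown, staining the neighbouring sections for GFP and choline acetyltransferase will be an easy way to confirm that the cholinergic cells were spared.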